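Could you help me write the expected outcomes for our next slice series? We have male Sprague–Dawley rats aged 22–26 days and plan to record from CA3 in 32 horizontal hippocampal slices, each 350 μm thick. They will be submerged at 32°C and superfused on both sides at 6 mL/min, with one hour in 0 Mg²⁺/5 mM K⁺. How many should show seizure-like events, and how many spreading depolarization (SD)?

People usually borrow rates from other low-magnesium work and assume juvenile tissue will readily produce SD, but this ignores species and chamber. Mice reach about 80% with your perfusion, or 20% with top-only flow. Submerged rat slices seldom produce any, despite youth and dual superfusion.

Make seizure-like events your primary outcome. Predict 0.75 × 32 = 24 slices, allowing roughly 16–29 because the supporting evidence is limited. Predict approximately zero with SD, and log any exceptions. Run a few mouse slices alongside to confirm that your rig can produce and detect it.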